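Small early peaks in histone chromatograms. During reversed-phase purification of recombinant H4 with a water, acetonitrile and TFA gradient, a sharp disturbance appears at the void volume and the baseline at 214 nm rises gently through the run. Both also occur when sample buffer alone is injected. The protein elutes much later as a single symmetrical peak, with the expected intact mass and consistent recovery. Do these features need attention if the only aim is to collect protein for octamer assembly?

No, both features are normal, and you can keep collecting as you are. The disturbance at the void volume comes from unretained buffer components and the mismatch between sample and mobile phase. The gentle rise occurs because TFA's absorbance at 214 nm changes as the acetonitrile content increases. Their presence in the buffer injection shows that neither comes from your protein, and a single symmetrical peak with the right mass and consistent recovery is what you want.

If the slope ever interferes with automatic fraction collection, use slightly less TFA in the acetonitrile, about 0.085% against 0.1% in the water, or collect by time. Otherwise, carry on to assembly:

1. Pool the main peak and lyophilize it thoroughly in assembly-sized aliquots to remove acetonitrile and free TFA.
2. Dissolve it at about 2 mg/mL in unfolding buffer, typically 6 to 7 M guanidinium chloride, 20 mM Tris at pH 7.5 and 10 mM DTT.
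3. Measure A280 against that buffer using H4's own extinction coefficient, about 5,400 per molar per centimeter, since the generic protein setting will underestimate it by about half.
4. Mix it equimolar with H3, add a 10 to 20% excess of H2A and H2B, dialyze into refolding buffer containing 2 M NaCl, and isolate the octamer by gel filtration.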